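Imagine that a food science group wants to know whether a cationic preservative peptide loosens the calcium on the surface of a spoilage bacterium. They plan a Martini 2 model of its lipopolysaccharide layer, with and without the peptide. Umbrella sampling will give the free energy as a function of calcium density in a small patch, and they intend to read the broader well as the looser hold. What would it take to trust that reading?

Two windows can hold the same calcium density and still be in different physical states. In Martini 2 Ra-LPS/POPE membranes, drawing calcium out freezes the nearby ions, core sugars and water, and colistin makes that happen after a smaller loss. This is probably why colistin roughly doubles the stiffness there. In atomistic simulations, which differ in both detail and parameters, one colistin lowers it a little.

Our food scientists have another lipid and another peptide, so for them this is a reason to look. Overlapping histograms won't tell them whether the patch still moves.

For each window, with and without preservative, they should calculate the lipid A phosphate fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and plot its mean against calcium density. The unbiased, peptide-free membrane shows what normal motion is. Next they should map headgroup water over equal time spans in the fitted windows and any with low RMSF. Frozen beads leave sharp spots.

Normal mobility throughout the fits lets the comparison stand within the model, while frozen windows make it confounded. So they should check mobility first, and get agreement from a second force field before saying that the preservative loosens calcium.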